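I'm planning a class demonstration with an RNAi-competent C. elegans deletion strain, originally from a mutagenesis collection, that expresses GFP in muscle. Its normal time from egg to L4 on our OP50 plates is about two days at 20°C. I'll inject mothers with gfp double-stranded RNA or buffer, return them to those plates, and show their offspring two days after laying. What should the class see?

People often worry that neurons resist RNAi, but your reporter is in muscle.

I did pause over the strain's origins, since stocks bring unrecorded problems into experiments, much as fly controls can die young, probably from a virus nobody noticed. A worm with a hidden chca-1 mutation grows almost normally on OP50, then takes twice as long on the HT115 used for feeding RNAi, which would wreck a timed class. That surprise requires a change of diet, however. Your RNA arrives by needle, and the worms stay on the food for which you already know their pace.

Expect larvae at about L4 in both groups, with much dimmer muscle after gfp RNA, and keep your schedule.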